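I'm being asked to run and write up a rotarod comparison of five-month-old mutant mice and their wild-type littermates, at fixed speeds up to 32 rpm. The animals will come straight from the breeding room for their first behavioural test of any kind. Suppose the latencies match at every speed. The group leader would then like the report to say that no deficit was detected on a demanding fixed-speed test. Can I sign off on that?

What would make me distrust matching latencies? Earlier time on the rod would. Pgc1α SINE knockouts with previous rotarod sessions can equal similarly trained controls at all fixed speeds while being impaired on an unfamiliar reversing rod. With experienced animals, I'd spell out their history and add reversal trials before saying that coordination was normal.

These mice will never have been tested on anything. The fixed-speed series is already both demanding and new to them, which is just the order I'd choose for a fresh cohort. Whatever explains the result in those experienced knockouts, there is no earlier training here to qualify mine. The ordinary procedure will do.

1. I'll have the cages coded so that I don't know the genotypes, and let the mice settle in the testing room.

2. Each mouse gets two introductory trials, accelerating from 0 to 10 rpm. Those belong to the test itself.

3. Each then gets two trials at each of 16, 20, 24, 28 and 32 rpm. I'll stop a trial at 60 seconds and leave at least 5 minutes before the next.

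4. I'll record latency to fall, average the pair of trials at each speed, and compare genotypes across speeds, treating the speeds as repeated measurements on the same mouse.

5. I'll show the individual animals and the genotype difference with its confidence interval, so that readers can judge how large a deficit the data exclude.

6. The methods will give age, sex, background and rod settings, and say that the mice were experimentally naive.

I see no need for a separate untrained group, since this cohort is one. Nor does the proposed sentence need an extra task, because it claims only what the test measures. If the latencies match, I'll sign off on "no deficit was detected at fixed speeds up to 32 rpm", with no caveat about training.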